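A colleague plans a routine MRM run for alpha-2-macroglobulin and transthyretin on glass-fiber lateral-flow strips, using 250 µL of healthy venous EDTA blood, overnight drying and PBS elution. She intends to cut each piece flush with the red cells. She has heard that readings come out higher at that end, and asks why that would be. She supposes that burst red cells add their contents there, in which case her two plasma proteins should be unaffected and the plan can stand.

She has heard correctly, but the reason remains an open question. Protein yield per area in the nearest 5 mm is close to double that of the following 15 mm. Added red-cell protein cannot be the whole explanation, because ordinary plasma proteins show the same rise across four orders of magnitude in abundance. She should expect both of her targets to read higher there.

The plan can be fixed without settling the mechanism. She should move her cut outward and take one 1.5 × 1.7 cm piece covering about 5 to 20 mm from the red-cell edge. After eluting in equal volumes, she should measure total protein and multiply each response by the ratio of the across-strip mean to that strip's value, keeping the raw figures as well. For proteins that run well in liquid plasma, this reduces the remaining variation between strips by more than half, to around the liquid level.

It is unproven that this arithmetic would make a flush cut equivalent, so the run should go ahead with both the relocated cut and the correction.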